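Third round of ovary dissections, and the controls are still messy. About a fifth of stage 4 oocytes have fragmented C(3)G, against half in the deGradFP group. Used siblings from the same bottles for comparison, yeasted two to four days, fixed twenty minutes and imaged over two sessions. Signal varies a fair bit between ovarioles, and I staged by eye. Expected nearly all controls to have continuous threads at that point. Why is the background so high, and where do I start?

My best bet is uneven staining or imaging, since dim continuous threads look fragmented and your signal varies between ovarioles. Start by confirming the control genotype from your cross and rescoring your existing stacks blind, recording brightness, session and stage, then work through these causes.

1. If fragmentation tracks dimness or session, it is probably technical. Tease ovarioles apart, fix for your twenty minutes in fresh formaldehyde with heptane, permeabilise well and incubate in primary overnight at 4°C. Image both groups together with identical settings and roughly 0.2 µm steps, and score in 3D.
2. If it tracks chamber size, you are probably including older oocytes, as the complex normally disassembles around stages 5 to 7. Stage by measured size and DAPI, excluding chambers with dispersed nurse cell chromatin, and yeast age-matched females for a fixed two days.
3. If bright, correctly staged controls still fragment, check what those siblings inherited. Tag/+ flies with driver and degrader still lose tagged subunits, which can destabilise the assembled complex despite the wild-type allele. This may not hold for your target, so score them separately against driverless tag/+ flies, and use only flies lacking driver or degrader as negatives. The tag may also impair function, the degrader may leak without a driver, and balancers complicate the comparison. Stain wild-type, tag-only and driverless flies together. Leak calls for tag-only controls or a tighter degrader, while a faulty tag may need moving.

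Use pachytene nuclei in each ovariole's germarium as a staining check, provided your driver is inactive there. Half versus a fifth may well be real, so compare per female, and measure total thread length if scoring stays ambiguous.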